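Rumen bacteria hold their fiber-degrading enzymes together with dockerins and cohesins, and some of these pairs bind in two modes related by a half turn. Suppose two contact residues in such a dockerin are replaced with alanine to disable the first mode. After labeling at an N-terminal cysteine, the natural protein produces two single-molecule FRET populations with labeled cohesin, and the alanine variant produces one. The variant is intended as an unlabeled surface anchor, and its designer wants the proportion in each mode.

The customary analysis integrates the peaks and declares the missing mode abolished. Its flaw is that it credits the alanines with the combined work of alanines and dye. A terminus changes surroundings when the dockerin turns, so a fluorophore there may hinder just one mode. The natural protein can tolerate this and retain both populations. Remove the dye from the variant, and the supposedly abolished mode may even predominate.

The decisive experiment compares the labeled and unlabeled variant without relying on fluorescence. Where the modes differ mechanically, use force spectroscopy with defined attachment points, retaining traces that display a marker domain unfolding from each partner. Sort them by their full shape, since final rupture force alone can mislead. Check that the proportions are independent of pulling speed and respond oppositely to opposing mutations.

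Express each proportion as odds, f/(1−f). Dividing labeled by unlabeled odds isolates the dye, while dividing unlabeled variant by unlabeled natural odds isolates the alanines. Quote the unlabeled variant's proportions for the anchor, and test longer contact times if it will remain bound for long periods.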